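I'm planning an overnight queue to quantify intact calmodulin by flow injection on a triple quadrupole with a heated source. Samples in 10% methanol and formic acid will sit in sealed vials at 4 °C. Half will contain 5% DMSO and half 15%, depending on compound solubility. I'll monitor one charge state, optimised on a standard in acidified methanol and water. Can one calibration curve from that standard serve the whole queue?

Overnight evaporation shouldn't trouble sealed, chilled vials. The difficulty is that one peak stands in for the total across three different solvents. That works only while the peak's share stays constant, and a change of medium can alter the share. If calmodulin's envelope moves away from your chosen ion, you will underestimate concentrations, perhaps unequally, and credit the difference between groups to the compounds.

There is reason to suspect this. In heated electrospray of small heme proteins, 5–15% DMSO can decrease charge even after acid has unfolded them, probably by compacting them. The loss can reach two or three charges near 15%, so being slow to evaporate doesn't ensure supercharging. Experience elsewhere is mixed, and calmodulin on your instrument needs its own test.

Before writing the queue, scan the complete envelope at 0%, 5% and 15% with your final source settings, flushing between them. Choose the strongest adjacent states at each working concentration and prepare a curve in each solvent. Alternatively, bring all samples and standards to 15% and choose the states once, there.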